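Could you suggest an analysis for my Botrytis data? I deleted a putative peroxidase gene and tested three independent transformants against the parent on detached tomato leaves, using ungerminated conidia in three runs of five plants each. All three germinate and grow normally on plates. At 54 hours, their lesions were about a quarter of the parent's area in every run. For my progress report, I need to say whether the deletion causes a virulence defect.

Most people would start by comparing mutant and parent lesions on those leaves, and that is right here.

Detached tomato causes trouble when an antioxidant mutant looks nearly normal and someone declares the gene unnecessary. That calls for several hosts in parallel, because a defect may be hidden. Your lesions are a quarter of the parent's, so yours is in plain view, and you are asking only whether one exists.

1. Subtract the droplet area from each infected area.
2. Divide by the parent's mean in the same run.
3. Fit strain as a fixed effect, accounting for run and plant so that neighbouring droplets are not treated as independent.
4. Give each transformant's ratio to the parent with a confidence interval, plus the fraction of inoculations that formed lesions.

Agreement among transformants argues against a stray mutation, and normal growth argues against general unfitness. If the intervals fall below one, write that the deletion reduces virulence on detached tomato leaves. You need no further hosts for that statement.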